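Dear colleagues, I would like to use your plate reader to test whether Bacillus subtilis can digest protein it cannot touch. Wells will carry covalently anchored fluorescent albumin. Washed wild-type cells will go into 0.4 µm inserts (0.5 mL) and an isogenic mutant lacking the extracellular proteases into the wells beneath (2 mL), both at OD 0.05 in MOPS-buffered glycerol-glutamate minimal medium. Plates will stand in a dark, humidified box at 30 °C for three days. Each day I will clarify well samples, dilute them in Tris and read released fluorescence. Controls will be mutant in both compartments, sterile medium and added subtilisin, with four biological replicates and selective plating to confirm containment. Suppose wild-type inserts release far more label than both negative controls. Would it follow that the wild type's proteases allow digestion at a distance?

The reader will report any soluble fluorescence at your wavelengths, so I am thinking through how that could rise without distant digestion. Dye or intact albumin might leach from the surface over three days, but sterile medium would show that. The cells beneath touch the coating and could attack it with residual surface enzymes or proteases spilled by lysis, but the same mutant sits there in the mutant-only control. Protease-deficient Bacillus tends, if anything, to lyse more readily, so that control is unlikely to understate this background.

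Could the cultures change the signal themselves? Bacillus can release fluorescent flavins, and growth can shift pH and scatter light. However, the strains are isogenic, and four fifths of the starting cells are identical between the two arrangements, so a large difference in native fluorescence seems unlikely. Clarification removes scatter, while MOPS and dilution in Tris even out pH. Cleavage may brighten densely labelled albumin by relieving quenching, but that still reflects proteolysis, and subtilisin shows what digestion looks like in this system.

The most direct threat is wild-type cells crossing the membrane and reaching the albumin. Pores of 0.4 µm should retain them while passing enzymes, and your selective plating tests for escape. I also wonder whether the wild type merely helps the mutant grow. Glycerol and glutamate already feed both strains without any protein digestion, so I see little room for a large effect of that kind. Wild-type proteases might activate something made by the mutant, but digestion would then still depend on them acting away from their producers.

Provided containment holds, I would be fairly confident in reading a large excess over both negative controls as showing that the wild type's extracellular proteases allow digestion at a distance. The remaining risk of an indirect contribution concerns which enzyme makes the cut, which your conclusion does not specify. I would go ahead as planned.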